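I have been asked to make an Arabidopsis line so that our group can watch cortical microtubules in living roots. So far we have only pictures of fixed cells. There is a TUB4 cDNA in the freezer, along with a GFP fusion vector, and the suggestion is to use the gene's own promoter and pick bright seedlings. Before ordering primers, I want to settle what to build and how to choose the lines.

The detail that matters is that we want roots. Wild-type GFP-TUB4 under its own promoter labels microtubules in aerial tissues but remains cytosolic in roots. I could spend months selecting beautiful cotyledons and find only haze in the cells we need. The problem recurs across independent lines, so more transformants are unlikely to rescue it. Switching to 35S would cost me seedling growth and survival.

I should therefore change the tubulin, replacing Thr166 with alanine. This strongly promotes incorporation in roots. The microtubule-destabilizing kinase NEK6 phosphorylates that residue in vitro, so escape from phosphorylation is the likely reason, although it is unproven in plants.

First, I will clone about 1.5 kb upstream of the TUB4 start codon as the promoter. Next, I will put GFP at the N-terminus of the full-length cDNA, which needs no introns or special linker. Then I will introduce T166A, counting from tubulin's own first methionine, and verify the construct. I cannot swap in another phosphosite change, since T166D behaves like wild type, while S314D and T366D push the fusion into the cytoplasm.

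After transformation, I will inspect the relevant root cells in about ten independent lines, with a wild-type fusion beside them. I want crisp filaments and little cytosolic glow. To score this, I will draw a line across each cell and divide the number of filament crossings by its length. The intensity peaks should match an independent microtubule label. If cells look diffuse, antibody staining will tell me whether microtubules are missing or merely unlabelled.

Finally, I will compare elongation, skewing and cell-file twisting with untransformed roots. Some markers cause helical growth, and the normal growth reported for this one is only a qualitative observation.

When I hand over the seeds, I will explain that catastrophe and shrinkage rates need checking against another marker, and that work on NEK6 or tubulin phosphorylation cannot rest on this line alone.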